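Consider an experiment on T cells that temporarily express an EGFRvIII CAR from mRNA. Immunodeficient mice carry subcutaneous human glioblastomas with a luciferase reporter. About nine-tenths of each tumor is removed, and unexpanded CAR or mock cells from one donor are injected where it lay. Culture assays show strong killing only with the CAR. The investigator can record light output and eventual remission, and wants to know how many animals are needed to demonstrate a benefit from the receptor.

The usual approach compares one-month remission and assumes that controls rarely achieve it. Its flaw is that unexpanded mock cells can eventually clear around 80–100% of such remnants.

Let b be the probability of remission without a CAR, and let c be the fraction of remaining mice that the CAR rescues. Remission with the CAR is p = b + (1−b)c, so the observable benefit is only (1−b)c. With b = 0.85, rescuing two-thirds of failures gives p = 0.95. For 80% power at two-sided 5% significance,

n ≈ 7.85 × [p(1−p) + b(1−b)]/(p−b)² ≈ 140 per arm.

Now follow the tumor through time. Write its change in log light output since surgery as

Y(t) = growth(t) − background killing(t) − CAR killing(t) + noise.

CAR killing accumulates mainly over days 2–8. Background regression appears from about day 8, as expression fades, and can later drive both arms to the detection floor. The difference in mean Y thus reveals the CAR early and loses it late. Early Y should be the primary endpoint, with remission secondary.

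If Y has standard deviation σ, the difference between arm means has variance 2σ²/n. Detecting a difference Δ requires n ≈ 2 × 7.85(σ/Δ)², or about 16(σ/Δ)² + 1 with a small-sample allowance. Hypothetical values of σ = 0.6 and Δ = 1 give seven mice per arm.

To apply this, first consider lowering b by expanding the cells for about five days, which also tends to reduce graft-versus-host disease. Next, pilot each donor for σ, CAR lifetime, and the onset of mock regression, and fix the window. Standardize remnants by a postoperative imaging threshold, then image every two days through day 8. Include saline and irrelevant-CAR arms, and require separation from both cell controls.

The inputs are weakly established. The timing needs checking for unexpanded cells or single doses, and this b does not apply to intracranial or bulky tumors, systemic delivery, or immunocompetent hosts.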